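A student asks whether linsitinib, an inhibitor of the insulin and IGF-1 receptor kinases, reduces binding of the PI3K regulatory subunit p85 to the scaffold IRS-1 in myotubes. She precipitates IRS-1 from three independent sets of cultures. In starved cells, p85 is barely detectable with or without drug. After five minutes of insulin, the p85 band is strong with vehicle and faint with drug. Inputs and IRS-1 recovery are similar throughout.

Question 1. Does she need to consider that the drug might be preserving a complex that stimulation would otherwise remove?

That concern arises when a stimulus takes apart an existing complex. For instance, EGF frees calmodulin from overexpressed KSR1, so blocking release with CGS9343B leaves more bound than vehicle does. Here, there is almost no complex until insulin arrives. Insulin builds it, so the ordinary reading applies.

Question 2. How should she quantify the effect?

She should divide p85 by precipitated IRS-1 in each lane, using unsaturated exposures, and compare the insulin-treated drug and vehicle samples within each experiment. Because resting binding is negligible, percent inhibition is 100 × (1 − drug ratio/vehicle ratio). She can then report the mean and its uncertainty across the three experiments.

Question 3. What can she conclude?

Linsitinib reduces insulin-induced association of p85 with IRS-1. Similar inputs and recovery argue against protein loss as the explanation. The result fits the drug's known action, since receptor kinase activity creates the phosphotyrosines on IRS-1 to which p85 binds.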